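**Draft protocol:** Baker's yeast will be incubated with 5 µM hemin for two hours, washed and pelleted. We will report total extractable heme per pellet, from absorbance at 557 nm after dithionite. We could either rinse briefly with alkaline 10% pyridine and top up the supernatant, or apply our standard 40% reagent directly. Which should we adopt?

**Comments:** Strong solvent on live cells raises the possibility that damage will be counted as activity. Indeed, 40% pyridine pushes the ferrous signal up, probably by freeing cellular reductants. That is why reduction assays use 10% for 1–2 minutes, going to 20% only once the cells are removed.

To mislead you, however, the effect needs a result that depends on the heme's original oxidation state. You will reduce everything with dithionite, so heme reduced a little earlier reads the same. The direct method is simpler and sound.

1. Extract with the standard 40% reagent.
2. Centrifuge away the debris.
3. Add dithionite and scan from 500 to 600 nm.
4. Calculate µM heme as 1000 × corrected A557 / 34.7 for a 1 cm path, then allow for dilution and extract volume.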